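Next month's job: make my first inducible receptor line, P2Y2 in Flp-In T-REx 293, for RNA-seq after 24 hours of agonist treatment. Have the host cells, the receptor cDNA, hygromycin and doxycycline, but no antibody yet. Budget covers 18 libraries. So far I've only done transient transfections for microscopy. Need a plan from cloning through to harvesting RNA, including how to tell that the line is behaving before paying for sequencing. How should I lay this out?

Make a pooled line, allowing eight to ten weeks. HEK293 cells have endogenous P2Y receptors, so uninduced controls are essential.

1. Clone HA-tagged P2Y2 into pcDNA5/FRT/TO and sequence it. An N-terminal tag lets you check surface expression with anti-HA. You also need pOG44, blasticidin and tetracycline-free serum.
2. Transfect pOG44 and construct at 9:1 without Zeocin, including a control lacking pOG44. After 48 hours, split and select for two to three weeks in hygromycin (100 to 200 µg/mL, set by kill curve) and blasticidin (15 µg/mL).
3. Pool colonies, freeze stocks, and check Zeocin sensitivity and mycoplasma.
4. Titrate doxycycline from 0.1 to 100 ng/mL for 24 hours. Choose the lowest dose giving uniform surface staining and a left-shifted UTP calcium or IP1 response.
5. Pilot 10 to 100 µM UTP, measuring FOS and EGR1 by qPCR at 1, 6 and 24 hours. Expect an early peak. UTP degrades, so consider UTPγS. If doxycycline alone activates these genes, reduce it, since released nucleotides can stimulate the receptor and mask the agonist's effect. If that background persists, test whether the P2Y2 antagonist AR-C118925 lowers it. If so, pilot inducing with antagonist and washing it out of all groups before treatment, though self-stimulation may resume.
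6. Sequence untreated, agonist alone, doxycycline alone and both, from four independent experiments. That uses 16 libraries, leaving two for failures. Induce overnight, then add agonist without changing medium unless you need that washout.
7. Lyse directly in the well while subconfluent, treat with DNase and aim for RIN above 8.

Analyze the doxycycline-by-agonist interaction to isolate your receptor's contribution.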